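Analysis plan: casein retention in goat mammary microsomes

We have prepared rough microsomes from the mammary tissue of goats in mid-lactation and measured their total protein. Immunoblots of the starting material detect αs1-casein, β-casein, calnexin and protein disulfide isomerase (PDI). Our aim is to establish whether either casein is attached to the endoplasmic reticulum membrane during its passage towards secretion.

Extraction must disperse casein aggregates as well as open vesicles. We will avoid pH 11.2 carbonate because, even with saponin, DTT and 1 M KCl, it leaves luminal protein that can float and be scored as bound.

All steps will run at 4°C with protease inhibitors.

1. Incubate 100 µg of protein for 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin.
2. Pellet at 110,000 g for one hour, saving the supernatant. Wash in 10 mM HEPES pH 7.4 and repellet.
3. Bring the membranes to 2 ml of buffered 60% sucrose, overlay with 2 ml of 40% and 0.5 ml of 10%, and spin at 35,000 g for 15 hours.
4. Blot all fractions alongside an unpermeabilised control.

Casein in the top 3 ml will count as membrane-associated only if calnexin floats and essentially all PDI is released. Because the supporting evidence is qualitative and from rat, we will first validate these controls in goat.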